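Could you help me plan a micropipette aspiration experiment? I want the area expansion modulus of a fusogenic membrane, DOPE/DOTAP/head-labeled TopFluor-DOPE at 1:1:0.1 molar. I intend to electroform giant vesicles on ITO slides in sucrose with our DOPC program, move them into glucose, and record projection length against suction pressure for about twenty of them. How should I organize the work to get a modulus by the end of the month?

Your modulus depends on having vesicles to aspirate, and the DOPC program will give you none with this mixture. Plasma cleaning and a stronger, faster field yield only a few multivesicular objects that never sink, unless you also cool the chamber. From your first preparation, hold it at 3 ± 1 °C and swell for three hours, using plasma-cleaned slides and a frequency and AC amplitude above your DOPC settings. Raise the amplitude from run to run until enough vesicles settle in glucose, and then book the aspiration rig for room-temperature measurements.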